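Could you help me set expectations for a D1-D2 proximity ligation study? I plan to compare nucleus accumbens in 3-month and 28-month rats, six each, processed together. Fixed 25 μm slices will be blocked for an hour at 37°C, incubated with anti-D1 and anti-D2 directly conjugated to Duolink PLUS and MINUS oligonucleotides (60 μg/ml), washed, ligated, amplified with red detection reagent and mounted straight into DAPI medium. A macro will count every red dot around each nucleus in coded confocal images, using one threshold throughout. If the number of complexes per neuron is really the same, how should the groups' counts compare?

Let's follow a dot from receptor to spreadsheet. We need both antibodies to reach their epitopes, their oligonucleotides to template a circle, and that circle to be amplified and labelled. Many complexes drop out along the way. Older tissue might admit reagents somewhat differently, but with matched fixation and imaging depth we would expect broadly similar losses.

Could we gain dots without a true pair? A lone probe cannot template the complete circle, and stuck detection reagent should contribute similarly in slices processed together, so neither is likely to separate the groups much.

Now we ask what was already in the slice and survives every wash. By 28 months, rat neurons and microglia have accumulated abundant lipofuscin, whereas 3-month animals have very little. These lysosomal granules are roughly a micrometre across, cluster beside the nucleus and fluoresce broadly, including in red. They therefore match our product in size, colour and position. Blocking doesn't remove them, and we mount without quenching, so the macro counts them. Coding and a common threshold cannot help, because this background tracks age itself. If we had, say, ten real dots per cell, just five granules would create a 50% increase, and that burden is quite plausible.

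So with equal numbers of complexes, we should expect the old rats to give higher counts, possibly much higher. Before the main study, we should run no-ligase sections from both ages through the same macro and image an unused channel, since lipofuscin appears across channels while real product is confined to red. We can then quench after amplification with a lipofuscin quencher such as TrueBlack, checking that true dots survive, or exclude the broadly emitting granules spectrally. The comparison becomes interpretable once negative sections from both ages give similarly low counts.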